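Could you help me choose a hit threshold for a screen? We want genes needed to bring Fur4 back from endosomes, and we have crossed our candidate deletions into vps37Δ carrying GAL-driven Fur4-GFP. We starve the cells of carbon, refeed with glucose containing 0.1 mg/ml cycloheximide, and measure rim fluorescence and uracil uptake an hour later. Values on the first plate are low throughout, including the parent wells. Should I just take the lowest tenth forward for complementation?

Please don't rank that plate. Cycloheximide at that dose keeps internalized Fur4 from detectably returning even in vps37Δ, so your refeeding medium gives every strain the phenotype you are seeking. No threshold can repair that.

1. Restore recovery in the parent first. Give it galactose for about 90 minutes, followed by glucose for 20. That repression is your control over new synthesis.
2. Measure uptake, then withdraw carbon for roughly an hour, until the rims vanish.
3. Refeed one portion with plain glucose and another with glucose plus the drug. Read fluorescence and uptake near 3, 10, 30 and 60 minutes, expressing uptake as a percentage of its pre-starvation value.
4. Once the untreated parent recovers, rerun the candidates without cycloheximide. Put untreated and treated parent wells on each plate as positive and negative controls, and set the cutoff from their separation and scatter. Wild type cannot be the positive control because it sends Fur4 to the vacuole.

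Take forward strains that internalize the permease, keep an internal signal, and reproducibly fail to recover.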